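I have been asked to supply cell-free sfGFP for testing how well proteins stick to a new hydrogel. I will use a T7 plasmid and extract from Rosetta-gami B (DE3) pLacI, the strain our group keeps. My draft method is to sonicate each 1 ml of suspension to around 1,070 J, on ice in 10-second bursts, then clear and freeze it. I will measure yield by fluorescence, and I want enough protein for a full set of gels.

My draft has two things to fix. The sonication dose is excessive, and going straight to the freezer omits run-off, which raises the output of lysate treated that hard. My instinct would be to keep an overworked lysate cold at all costs, but following it would lose me protein.

After clearing, I will incubate the lysate for 1 hour at 37°C. I will then centrifuge it for 10 minutes at 12,000 RCF and 4°C and freeze the supernatant. That improves an over-sonicated batch, with no guarantee of undoing all the harm.

Could I simply halve the energy and forget the extra hour? For most routine preparations, about 540 J/ml without run-off is the right choice. My pairing is the exception, because sfGFP yield in Rosetta-gami extract rises with run-off at about 270, 540 and 1,070 J/ml alike. If the group later wants a different protein, I will screen energy and run-off together using that protein.

For this job, I will lower the dose to about 540 J/ml and include run-off as well.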